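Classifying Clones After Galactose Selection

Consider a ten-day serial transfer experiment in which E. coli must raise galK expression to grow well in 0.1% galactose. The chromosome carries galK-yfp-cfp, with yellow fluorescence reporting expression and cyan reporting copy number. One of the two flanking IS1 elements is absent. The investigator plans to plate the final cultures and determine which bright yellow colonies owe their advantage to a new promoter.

Colony color cannot settle this question. Raised cyan supports amplification, but this cassette also undergoes galK amplification that leaves cyan at its ancestral level. Removing an IS1 makes amplification much rarer without abolishing it. Classification therefore rests on measuring galK dosage and reading the promoter sequence.

Streak each candidate population and take one bright colony and one ancestral-looking sibling. Grow both overnight in the evolution medium and extract genomic DNA. Alongside DNA from the single-copy ancestor, run three qPCR replicates each for galK and a reference gene outside the amplified region. Obtain each primer pair's amplification factor, E, from a genomic DNA dilution series, with perfect doubling equal to 2. The Pfaffl copy number is E(galK)^ΔCt(galK) divided by E(reference)^ΔCt(reference), where ΔCt is the ancestor's Ct minus the colony's.

Sequence the promoter as well. Sequencing exposes false promoter calls, although alone it leaves those clones unexplained. Clones ancestral in both tests need a search farther upstream or for changes acting in trans.

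Reserve the label "single-copy promoter mutant" for colonies with one copy and an altered promoter. When dosage exceeds that of sibling and ancestor, record amplification and retest all the yellow-only colonies.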